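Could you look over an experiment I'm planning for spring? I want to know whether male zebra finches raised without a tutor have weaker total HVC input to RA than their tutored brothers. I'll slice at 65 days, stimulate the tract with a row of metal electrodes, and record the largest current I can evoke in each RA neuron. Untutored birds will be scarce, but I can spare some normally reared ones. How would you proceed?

The natural first move is to cut everything straight parasagittal. That may yield smaller maximal currents than a 26° tilt, though, and understate the very total you want. How much tilting helps is unmeasured, so let your spare birds decide.

Use a few, all 65 days old, because these currents change steeply during development. In each, slice one hemisphere straight and the other glued dorsal side down on a 26° ramp, switching sides and cutting order between birds. From each half, take the 300 µm slice richest in RA and HVC fibers.

Place your electrodes about 1 mm dorsal to RA and work through the pairs in a set order to find the strongest. In several cells per slice, measure the single-fiber current at 25–75% failures, then the maximum, which should hold when you more than triple the stimulus.

Reliably bigger maxima with similar single-fiber currents mean more inputs recruited. If the tilt shows no benefit, confirm that it runs the right way before deciding. Then prepare both tutored and untutored birds in whichever plane recruits more.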